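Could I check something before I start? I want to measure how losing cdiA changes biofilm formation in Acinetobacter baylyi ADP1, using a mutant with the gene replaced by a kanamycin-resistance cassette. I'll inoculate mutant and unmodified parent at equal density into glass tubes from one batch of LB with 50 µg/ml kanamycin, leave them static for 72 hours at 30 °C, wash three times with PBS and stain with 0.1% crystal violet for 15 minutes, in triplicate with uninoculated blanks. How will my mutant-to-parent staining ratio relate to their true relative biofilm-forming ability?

I start by asking what a crystal violet comparison assumes. It was built for strains that all grow in the shared medium, so that differences in stain reflect how much biomass attaches. Using one batch of LB normally helps, but this batch contains 50 µg/ml kanamycin, and only the mutant has the resistance cassette. Unmodified ADP1 is kanamycin-sensitive, which is why the cassette works as a selectable marker. This is a full selective dose, so I expect the parent to be killed or arrested before it builds a biofilm. I would not count on rare resistant mutants to rescue it over 72 hours, and any that grew would no longer represent the parent.

I also wonder whether the mutant could stain more simply because it grows faster. Without antibiotic, I would expect any growth difference from losing cdiA to be modest, especially after three days, when both cultures should have levelled off. Here, that possibility is dwarfed by one strain growing while the other cannot. Neither the blanks nor normalising to culture density would repair this, since I would be dividing by nearly zero.

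So I expect your ratio to greatly overstate the mutant's relative ability, with parent tubes staying clear and staining near the blank. Even a mutant with a real biofilm defect could look like an overproducer. I would run both strains in LB without kanamycin, since a chromosomal replacement is stable without selection. Confirm the mutant on a kanamycin plate beforehand, grow both starter cultures without antibiotic, and record final culture density alongside the staining.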